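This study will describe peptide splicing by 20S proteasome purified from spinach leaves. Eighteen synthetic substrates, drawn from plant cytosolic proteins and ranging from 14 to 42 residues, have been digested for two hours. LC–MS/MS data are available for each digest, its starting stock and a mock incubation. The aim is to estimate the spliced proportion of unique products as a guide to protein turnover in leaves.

Internal products should supply the primary estimate, with terminal products reported separately. A product will count as terminal when it includes the first or last substrate residue in any segment. Ambiguous mappings will be flagged.

Pooling would make the answer depend on the lengths we ordered. Terminal products are expected to be about half spliced and internal products roughly 13%, so the pooled share should fall with length even as possible pairings multiply.

Before counting, we will remove mock-incubation products and any product sharing a junction with a faulty precursor in the stock. This second filter is needed because digested synthesis impurities can look spliced while being absent from mocks. Key products will require confirmation from independently synthesized substrate.

The expected levels are not established for plants. We will therefore plot both spliced fractions, and the terminal proportion of all products, against length. Only the last should fall appreciably. If the others drift, we will report length-specific values. Intervals will come from resampling whole substrates, and all estimates will describe sequence diversity without implying molar yield.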